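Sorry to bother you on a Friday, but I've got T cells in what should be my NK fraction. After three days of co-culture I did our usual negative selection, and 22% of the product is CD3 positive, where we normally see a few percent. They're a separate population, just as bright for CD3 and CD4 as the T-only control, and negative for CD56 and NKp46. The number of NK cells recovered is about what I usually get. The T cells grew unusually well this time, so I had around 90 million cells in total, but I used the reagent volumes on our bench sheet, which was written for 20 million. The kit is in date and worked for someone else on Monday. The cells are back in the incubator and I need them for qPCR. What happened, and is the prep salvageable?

You almost certainly overloaded the kit, and yes, the prep should be salvageable. With 90 million cells you had 4.5 times what those volumes were meant for, so some T cells escaped labelling. A separate CD3-bright, CD4-bright population with normal NK recovery fits that well.

Recount and repeat the negative selection today, scaling the antibody cocktail and beads to the total cells you have now, and using the kit's minimum volumes if you're below its range. Use the recommended EDTA-containing buffer, disperse any clumps, and take a fresh column if your kit uses one. Expect to lose some NK cells, and keep the retained fraction until you've checked the product.

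Stain a small aliquot for CD3, CD56 and viability. For qPCR I'd aim for under 1 to 2% CD3-bright T cells, since activated T cells are rich in RNA. If too many remain, sort or use CD3 depletion beads. Co-cultured NK cells can pick up a little CD3, so keep CD3-dim, NKp46-positive cells in a sort, and check recovery if you use beads.

Then lyse straight away and freeze at minus 80, because expression will drift over the weekend. Give any comparison samples the same handling where possible, and note the extra incubation. Including CD3D or CD5 in the qPCR, alongside your T-only control, will help show any remaining carryover.

For next time, rewrite the bench sheet as volumes per 10 million total cells, with a counting step first.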